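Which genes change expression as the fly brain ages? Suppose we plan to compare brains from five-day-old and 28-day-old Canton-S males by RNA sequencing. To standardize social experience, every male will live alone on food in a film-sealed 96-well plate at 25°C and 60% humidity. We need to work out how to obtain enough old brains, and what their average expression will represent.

A brain enters the old sample only if its owner lives to day 28. If we load N males and a fraction S survives, we have at most N × S brains. Obtaining B brains therefore requires N to be at least B/S.

For Canton-S males in these plates, S depends on upkeep. It is lower with weekly plate changes than with changes every 2–3 days, and roomier wells do not raise it.

The obvious response is to keep weekly changes and increase N. That restores the number of brains, but sequencing still measures expression among the males that withstood that housing. If they differ from those lost, the difference becomes part of the apparent age effect, however large N is.

It follows that we should reduce avoidable deaths first and add spare flies second. Both ages also need the same care, with deaths recorded so that S is known. We will move both cohorts into new plates, with new food and film, every 2–3 days until dissection.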